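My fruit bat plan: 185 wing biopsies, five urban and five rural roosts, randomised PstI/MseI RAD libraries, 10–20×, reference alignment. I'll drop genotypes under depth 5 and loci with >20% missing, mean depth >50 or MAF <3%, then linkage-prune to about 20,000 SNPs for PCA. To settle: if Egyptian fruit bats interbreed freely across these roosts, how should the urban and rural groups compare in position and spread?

Consider what a wing punch experiences between bat and library. Capture stress cannot change its genotype, but a warm wait before preservation lets nucleases fragment its DNA. Fewer intact PstI–MseI fragments then reach the sequencer and more calls go missing. Library randomisation would not undo poor handling at one roost, so such bats could conceivably look distinct.

To move a whole habitat group, though, the losses would have to be heavy and concentrated in that group. With normally preserved biopsies, 10–20× coverage and your depth and locus filters, that is unlikely. Those filters can leave a few poor individuals, but with the usual mean imputation they tend to drift towards the origin, and any outliers can be recognised by plotting scores against missingness.

From the living bat's side, a roost is somewhere to spend the day, and tens of kilometres is a feasible night's flight. It may still be caught beside its mother, and close relatives can pull out a component when there is little other structure. That would displace a few points without separating the habitats.

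If the bats interbreed freely, you should see urban and rural samples overlapping, with nearly the same centre, similar spread and the ten roosts intermingled. Each leading component should explain very little variance, roughly 1% or less, compared with an average of about 0.5% for 185 animals. A few stray individuals would not alter that reading, although overlap alone cannot distinguish free interbreeding from moderate gene flow or very recent separation.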